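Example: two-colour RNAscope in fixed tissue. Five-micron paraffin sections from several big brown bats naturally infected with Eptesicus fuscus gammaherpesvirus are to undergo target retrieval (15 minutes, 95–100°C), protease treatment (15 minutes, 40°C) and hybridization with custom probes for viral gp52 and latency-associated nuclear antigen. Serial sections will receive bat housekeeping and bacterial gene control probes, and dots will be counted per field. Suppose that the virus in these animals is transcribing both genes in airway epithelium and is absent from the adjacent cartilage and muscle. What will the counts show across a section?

I first want to know whether the controls really stand in for the viral probes. The bacterial probe reports background from the tissue and detection chemistry, but it has different sequences, so it cannot exclude a custom probe binding a bat transcript. To mislead me, though, that binding would have to produce many dots in uninfected cells. RNAscope requires two probe halves to bind side by side before amplification, and generally several such pairs to make a visible dot. Extensive accidental matching is unlikely for these viral genes, especially for both probes in the same cells. Uninfected bat airway would check this directly, but I would expect it to be nearly blank.

The compartments also differ in more than infection. Cartilage has few cells per field and can lift during retrieval, while muscle has fewer nuclei than epithelium. That affects the size of a per-field contrast, and damaged tissue could look falsely negative. Here, however, those tissues truly lack virus, so poor detection would leave their counts near zero anyway. The housekeeping section will show whether RNA survived in each compartment.

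I also wonder whether heating exposes viral DNA to the probes. It might add some nuclear dots, which would matter if I were proving transcription from a faint nuclear signal. But both genes are stipulated to be transcribed, and viral genomes would lie in the same infected epithelium, so the distribution would not change.

I therefore expect gp52 and latency-associated nuclear antigen dots concentrated in airway epithelium, probably patchily, with some cells showing both colours and heavily infected cells showing merged clusters. Cartilage and muscle should give zero or occasional dots, comparable to the bacterial control, while housekeeping signal appears across all three tissues. The counts should faithfully show where the virus is expressed.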